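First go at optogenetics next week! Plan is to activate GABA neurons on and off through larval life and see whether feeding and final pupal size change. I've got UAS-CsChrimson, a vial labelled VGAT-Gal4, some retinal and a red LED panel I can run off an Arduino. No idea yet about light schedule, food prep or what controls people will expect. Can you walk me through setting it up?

Start with a short pilot, because broad GABA neuron activation can stop larvae moving, which itself reduces feeding. Check the driver's stock number and cross it to UAS-CsChrimson virgins now, as third instars take about five days at 25°C. Confirm expression using CsChrimson's fluorescent tag, if present.

Make 100 mM all-trans-retinal in ethanol and store it dark at minus 20°C. Stir it into cooled, still pourable food at 0.5 mM. Rear 30 newly hatched larvae per vial in darkness, since room light activates CsChrimson.

Aim for 620 to 660 nm light, starting around 0.1 mW/mm² at the food, with 10 ms pulses at 20 Hz. Find the lowest intensity giving reversible slowing, then try five seconds of pulsing per minute. Check that larvae still respond the next day and that food temperature matches the dark vials. Keep food shallow so they cannot burrow away from the light.

People will expect both parents crossed to your background strain, given retinal and light, plus experimental larvae kept dark or without retinal (ethanol only). Use five vials each across three runs.

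In larvae, VGAT-Gal4 can also label GABA-negative neurons and the growth-regulating insulin-producing cells (IPCs), so check your line's pattern against GABA and Ilp2 staining. If IPCs are labelled and size or feeding changes, repeat with them excluded using Ilp2-LexA and LexAop-Gal80. For now, describe your targets as "VGAT-Gal4-expressing cells".

Measure feeding with 20 minutes on blue-dyed yeast, during stimulation and rest. Record pupariation times and photograph pupae for volume, comparing within sex. If larvae stay immobile or die, lengthen the rests or stimulate only during third instar.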